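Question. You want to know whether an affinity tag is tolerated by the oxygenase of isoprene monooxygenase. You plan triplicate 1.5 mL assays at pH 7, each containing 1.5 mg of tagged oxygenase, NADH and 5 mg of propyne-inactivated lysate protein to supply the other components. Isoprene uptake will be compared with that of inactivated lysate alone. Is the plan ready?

Model answer. The plan uses a single large dose of something whose binding partners are limited. An excess can occupy the very things needed to assemble a working whole. On test strips that use one antibody twice, extra labelled antibody can weaken the line, probably by leaving no sites for capture.

Here surplus oxygenase probably sequesters the lysate's partner proteins. The rate would read low, and a harmless tag could take the blame.

The dose therefore needs changing. It is 0.3 mg per mg of lysate protein, and active oxygenase can appear dead at 0.25. Centre a series on 0.1 mg per mg, using 0.125, 0.25, 0.5 and 1 mg at constant lysate, and run untagged oxygenase at the same doses.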